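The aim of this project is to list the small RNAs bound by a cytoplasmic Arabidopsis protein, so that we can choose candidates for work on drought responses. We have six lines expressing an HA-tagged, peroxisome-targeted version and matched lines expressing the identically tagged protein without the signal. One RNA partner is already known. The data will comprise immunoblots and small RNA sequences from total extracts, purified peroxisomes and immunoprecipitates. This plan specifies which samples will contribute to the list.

Eligibility will depend on delivery of the known partner. Across biological replicates, it must appear in peroxisomes only when the signal is present. Both total extracts must contain it, and parallel preparations must show comparable hydroxypyruvate reductase recovery.

We will set no threshold for fusion enrichment. HA-tagged carriers can deliver RNA efficiently yet give a strong band only in total extract, even with antibodies against the protein itself. A threshold could therefore exclude informative lines and shorten our list. Because this behavior is thinly documented, we will check every line. Fusion blots will receive more peroxisomal protein than marker blots, as determined by a loading series, and both loads will be reported.

In eligible lines, candidates will be RNAs whose peroxisomal accumulation requires the signal. We will compare them with the untargeted protein's immunoprecipitate, retaining those found only in peroxisomes, since enclosed cargo may persist after dissociating. Mass spectrometry will check for other RNA-binding proteins that could have carried them in. Read counts will not be interpreted as affinity or as the fraction of fusion imported.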